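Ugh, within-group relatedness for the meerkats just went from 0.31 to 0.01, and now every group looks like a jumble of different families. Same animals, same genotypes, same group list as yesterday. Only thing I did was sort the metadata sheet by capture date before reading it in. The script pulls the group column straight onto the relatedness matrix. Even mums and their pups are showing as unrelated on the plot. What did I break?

You've almost certainly knocked the metadata out of line with the matrix. The sheet is now in capture date order, the matrix is still in its original order, and the script attaches labels by position. That effectively shuffles animals among groups, so you get the population average of about zero. If the plot takes its names from the sheet too, mums and pups will look unrelated for the same reason. Your genotypes should be fine.

The fix is to match by ID. In R, with your matrix as relmat, use meta <- meta[match(rownames(relmat), meta$ID), ] before pulling out the group column. Use the matrix's original IDs from the genotype file, and check that the script doesn't overwrite them with names from the sheet. If it has no names, take them from the genotype file in the order used to calculate it. Rerun in a fresh session, and you should get 0.31 back, with mothers and pups near 0.5.

If you don't, check whether the spreadsheet sort moved only some columns, separating IDs from their groups. Compare a few animals you know against your field records. Matching can't repair that, so restore yesterday's sheet from version history or a backup, and do any sorting in the script.

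To stop it happening again, put stopifnot(identical(rownames(relmat), as.character(meta$ID))) just before the groups are attached, and regenerate anything you saved since the sort.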